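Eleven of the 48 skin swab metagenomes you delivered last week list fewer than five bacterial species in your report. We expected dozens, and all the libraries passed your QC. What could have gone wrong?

Most likely those eleven had too few bacterial reads, which can happen even when a library passes QC.

- Human DNA may have dominated. Deeper sequencing helps if the libraries are still complex.
- The swabs may have yielded very little DNA, giving high duplication or profiles resembling blanks. That calls for re-extraction or resampling.
- Truncated files or strict filtering may have dropped species, which reanalysis would fix. Human read removal with Bowtie2 --very-sensitive-local, for example, accepts short matches and may push scarce bacteria below detection. We can compare with default settings and check that any regained species aren't misassigned human reads.
- Some may be real, since Cutibacterium acnes can dominate oily sites.

Ask us for DNA yield, human percentage, duplication and non-human read counts for all 48, and check whether the eleven share a body site or batch. If richer samples also fall to about five species when subsampled to the same non-human depth, depth explains it. For samples beyond rescue, 16S on leftover DNA is the best fallback.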